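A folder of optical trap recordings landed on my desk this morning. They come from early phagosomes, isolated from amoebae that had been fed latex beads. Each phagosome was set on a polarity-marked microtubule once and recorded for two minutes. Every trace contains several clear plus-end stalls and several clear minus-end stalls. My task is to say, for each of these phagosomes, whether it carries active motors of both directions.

Is one placement enough here? It would worry me if a cargo had stalled again and again in just one direction. Only a small part of its surface can reach the microtubule, so an opposing motor might sit unused elsewhere. I would then have to lift the cargo, let it tumble with the trap off, and try it again before calling anything absent.

These traces, though, all contain stalls in both directions. Each phagosome has already displayed both activities, and no further orientation could undo that observation. Reorienting would cost microscope time and leave every assignment unchanged.

I will score the recordings in the ordinary way. For each one I will confirm the polarity mark, apply our usual force and duration criteria for a stall, and note the qualifying events in each direction. A phagosome with clear stalls each way goes down as carrying both plus-end and minus-end motors. Then I will report the number of phagosomes scored, along with representative traces. The existing data answer the question.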